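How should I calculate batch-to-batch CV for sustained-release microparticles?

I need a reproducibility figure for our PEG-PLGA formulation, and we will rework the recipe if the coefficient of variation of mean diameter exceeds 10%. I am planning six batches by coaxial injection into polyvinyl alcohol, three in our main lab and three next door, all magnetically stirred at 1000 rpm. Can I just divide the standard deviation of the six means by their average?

Only after checking that the two stirrers agree. A change of stirrer at the same rpm can shift PEG-PLGA mean diameter by around a third. A gap like that would push your pooled CV past 10% even with a perfectly repeatable recipe. I can't say how common it is, since the evidence stops at one pair of models.

Use the same bar, vessel and needle in both rooms, size at least 200 particles per batch, and log actual bar speed and bath temperature. For each stirrer, calculate the average of its three batch means and CV = 100 × standard deviation of those means / average. Pool only if the gap between stirrers and the batch scatter are both comfortably inside your tolerance. Two tight but separate clusters point to the setup.

Why would the stirrers disagree? Nobody has pinned that down. Design differences are one possibility. Wear or miscalibration is another, as running about a quarter slow would be enough.

Since your decision concerns the recipe, make all six batches on one stirrer and report the CV for that setup.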